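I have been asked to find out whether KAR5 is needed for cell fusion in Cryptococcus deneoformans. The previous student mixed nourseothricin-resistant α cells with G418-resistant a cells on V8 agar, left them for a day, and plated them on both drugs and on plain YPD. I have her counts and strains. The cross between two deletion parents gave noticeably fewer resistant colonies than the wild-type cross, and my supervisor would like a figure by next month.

What did a cell have to do to appear on her plates? It had to fuse and then grow, so these counts multiply two probabilities. A dikaryon carries both markers, but that does not mean it will found a colony. Nuclei often merge early in this species, and without Kar5 I should expect three- to fourfold fewer colonies even with intact cell fusion.

I will repeat both crosses alongside one with a single mutant parent, since a normal partner may not rescue recovery. For each, I will divide double-resistant by total colonies, correct for dilution, and normalize to wild type to get R.

The essential addition is microscopy. I will label one parent fluorescently and, at 24 hours, score about 100 pairs joined by conjugation tubes for signal in both cells. That fraction, relative to wild type, is F.

Low F would justify reporting a fusion defect. Normal F with low R would suggest later loss, with R/F approximating relative outgrowth if pairing is equally frequent. That loss remains an inference until I follow individual products.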